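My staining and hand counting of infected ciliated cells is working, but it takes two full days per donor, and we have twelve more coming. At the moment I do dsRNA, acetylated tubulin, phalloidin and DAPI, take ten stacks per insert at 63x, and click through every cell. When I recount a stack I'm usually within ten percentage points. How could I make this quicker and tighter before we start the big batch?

I'd move to lower magnification and automated counting, then hand check a small subset. Ten points on the same stack suggests ambiguous scoring, which a fixed rule should tighten.

1. Settle what counts as ciliated. With rhinovirus C, infected cells can lose apical tubulin by 12 hours yet keep FOXJ1, so tufts undercount them. This may not hold everywhere, so co-stain one donor for FOXJ1, using isotype-specific secondaries for mouse primaries. Match dsRNA to nuclei in full-depth stacks at 1 µm steps. If tuftless FOXJ1-positive cells are commoner among infected cells than in mock, count FOXJ1-positive cells as ciliated throughout, keep those stack settings and record tufts separately.

2. Try 20x with a numerical aperture around 0.75, which covers about ten times the area per field. Take six to eight preset positions with 1 to 2 µm steps. Check against 63x that you still detect weakly infected cells, and use 40x if you don't.

3. Segment cells with Cellpose on the apical phalloidin signal. Use a local surface projection if the membrane is wavy, and correct a few images to fine-tune the model. If brush border actin obscures the outlines, try ZO-1 instead.

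4. Measure tubulin above each outline and dsRNA in the cytoplasm just below it, using CellProfiler or Fiji. A projection of the whole stack can assign signal from deeper cells to the wrong owner.

5. Set the dsRNA cutoff from each donor's mock insert by one rule, such as the 99.5th percentile of cell intensities. Keep antibody lots and acquisition settings constant.

6. Validate on about ten hand-counted stacks, spanning low and high infection. Inspect the overlays, and aim for agreement within about five points of a careful consensus count. Then freeze the pipeline and spot check two fields per donor blind.

Allow a few days for setup, after which I'd expect a few hours of hands-on work per donor. Export total ciliated cell numbers too, because infected cells can shed, making infection look lower.

If segmentation proves troublesome, measure the fraction of ciliated area overlying dsRNA signal, which is fine for comparing conditions if infected cells keep their tufts. If you need true cell counts, score 200 to 300 ciliated cells per insert, picked by a random grid across many fields. That gives a sampling error of roughly three points, somewhat more if infection is very patchy.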